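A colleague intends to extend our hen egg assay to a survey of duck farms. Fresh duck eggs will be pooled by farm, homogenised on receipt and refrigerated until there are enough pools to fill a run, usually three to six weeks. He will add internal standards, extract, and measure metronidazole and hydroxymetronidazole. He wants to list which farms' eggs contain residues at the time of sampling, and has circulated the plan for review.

The waiting period should change, because it could put farms with residues on the clean list. In previously frozen homogenate from dosed hens, a month at 4 °C typically eliminates over half the metronidazole and close to three quarters of the metabolite. Low levels can disappear from view, and internal standards added afterwards do not compensate. Rates in fresh duck egg may differ, but he has no grounds to assume that it keeps.

He should extract each pool on the day of receipt, with brief chilling if needed, or freeze it at once at −20 °C. Frozen pools should be run within a month, even if the batch is not full. Hen homogenate is stable for that long, although by three months it loses roughly 15% of the drug and 20% of the metabolite.

He should also check storage in duck egg itself:

1. Prepare several homogenates separately, with his normal handling, from eggs that already carry low but clearly quantifiable residues. They should be unspiked, since added drug may behave differently.

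2. Determine both compounds in triplicate at the outset.

3. Keep aliquots of each at 4 °C and at −20 °C for the longest delay he intends to allow.

4. Repeat the measurements with freshly made standards.

If every aliquot matches its initial value within assay variation, he can use that delay and handling. If even one refrigerated batch declines, pools must be frozen on arrival. If the frozen aliquots decline as well, he should investigate the assay and cut the storage time. A decline would demonstrate loss while leaving its cause open.

Any pool that spends weeks chilled without this support should be frozen and reported with its storage history. He should not multiply its result by a factor borrowed from hen eggs. He should count a positive as at least the amount measured, mark a negative as inconclusive, and resample that farm.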